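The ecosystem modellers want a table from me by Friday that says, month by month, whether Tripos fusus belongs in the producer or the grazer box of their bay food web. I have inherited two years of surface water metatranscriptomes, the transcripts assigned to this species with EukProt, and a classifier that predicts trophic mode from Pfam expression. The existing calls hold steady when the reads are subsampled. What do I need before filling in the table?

I should rebuild the species bin with a second database before any month changes boxes. A bin holds only transcripts that resemble its reference, so genes missing from the reference look switched off. That can create or erase a seasonal shift, and subsampling carries the same gaps into every rerun.

I'll search the same proteins against PhyloDB with identical settings, after checking that it covers this species. If both databases rely on the same source transcriptome, agreement will mean less. Then I'll classify the profiles that meet the model's completeness rule and put the two calendars side by side.

Within each bin, I'll also sum transcripts per million by KEGG pathway, comparing photosynthesis and carbon fixation with digestion, fatty acid degradation and autophagy. Even matching calls must fit these sums and known biology, bearing in mind that phototrophs run catabolism too.

The modellers get a predicted shift only where both databases and the pathways support it. I'll mark disputed months unresolved and ask for runs both ways. Confirming grazing would take feeding measurements.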